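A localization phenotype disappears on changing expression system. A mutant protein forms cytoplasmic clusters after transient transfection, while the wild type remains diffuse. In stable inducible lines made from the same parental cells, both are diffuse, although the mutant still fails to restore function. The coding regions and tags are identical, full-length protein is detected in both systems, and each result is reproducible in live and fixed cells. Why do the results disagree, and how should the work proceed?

The likeliest explanation is expression level. Transient transfection gives some cells far more protein than an inducible line makes, and the mutant probably clusters only above a threshold concentration. Since it fails to rescue while diffuse, visible clusters aren't needed for its loss of function.

I'd consider three causes, in this order:

- The mutation lowers solubility or promotes self-association. Image both systems with identical, nonsaturating settings and plot clustering against mean fluorescence per cell. Include wild type at matched intensity, since the mutant may simply accumulate more. Dim transient cells should be diffuse, with the stable cells all below the threshold.
- Transfection stress tips a marginally stable protein into aggregates. Transfect the induced stable line with empty vector. If clusters appear, reduce the DNA and reagent or change delivery method.
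- The stable lines have adapted or lost their high expressers, particularly if the promoter leaks. Try a fresh, early-passage pool in tetracycline-free serum if you use a Tet system, imaging from 6 to 72 hours after induction.

One plate can settle most of this. Run an inducer titration beside a roughly twentyfold plasmid dilution series, keeping total DNA constant with empty vector, and add the mock-transfected stable cells. Blot with an antibody against the protein itself to compare with endogenous levels, remembering that a blot underestimates expression in the brightest transient cells.

Then use the inducible lines at near-endogenous expression for the main work, confirming that wild type rescues at that level. Look for the functional defect by testing partner binding or activity, and assess folding with a cycloheximide chase and soluble versus pellet fractionation. Recovery of function at 30 °C would also point towards misfolding. If you can't match endogenous expression, make a knock-in.

Should clustering prove dose dependent, report it as an increased tendency to cluster when overexpressed, and make the failure to rescue your main finding.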